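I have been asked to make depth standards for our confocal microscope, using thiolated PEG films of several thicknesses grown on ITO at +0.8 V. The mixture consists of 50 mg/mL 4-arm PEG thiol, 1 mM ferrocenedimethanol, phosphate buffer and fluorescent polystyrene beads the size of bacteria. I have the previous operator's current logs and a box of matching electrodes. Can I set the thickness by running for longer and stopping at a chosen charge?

I would distrust that plan if live cells were suspended in the mixture. With E. coli below about 2 mM mediator, charge can accumulate while hardly any gel grows. The likely reason is that cells reduce the oxidized mediator, which returns to the electrode without having made crosslinks.

My particles are polystyrene, and they have no metabolism to do that. Mixtures with inert beads can gel even at 0.5 mM. I will keep the 1 mM recipe and make an ordinary calibration.

1. I will label about 0.1% of the PEG with a fluorophore distinct from the beads, since bead positions alone could miss empty gel.
2. I will fix the exposed electrode area and the delay between loading and deposition. Any settling could change the bead count even at constant thickness.
3. I will deposit replicate films at +0.8 V for 10, 30, 60 and 120 s, using fresh mixture each time.
4. I will integrate each current trace to get the charge, Q = ∫I dt. Current in milliamperes and time in seconds give millicoulombs.
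5. I will rinse the films, keep them in the same buffer and collect stacks at several positions on an already calibrated microscope. Thickness is the distance from the electrode to the top of the PEG signal.
6. I will plot thickness against charge and read off the cutoff for each standard. Growth need not be linear, so I will stay within the measured range.
7. I will make a fresh film at each cutoff and confirm its thickness before handing over the set.

The curve will apply to this formulation and electrode area. Within those bounds, running longer to reach a chosen charge is a sound way to make thicker standards.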